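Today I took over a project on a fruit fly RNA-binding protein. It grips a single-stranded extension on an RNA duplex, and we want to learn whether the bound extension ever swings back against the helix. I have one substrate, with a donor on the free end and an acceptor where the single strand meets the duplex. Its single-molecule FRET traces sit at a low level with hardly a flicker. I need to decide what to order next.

I am tempted to order more of the same, but repeats would share the same blind spot. If the free end touches down away from my acceptor, I may hardly see it. With E = 1/[1 + (r/R0)^6], a nanometer or two in dye separation r changes the signal greatly near the Förster radius R0.

I need different acceptor sites. I will keep the donor where it is and order duplexes labeled about four and eight base pairs in, to run beside the original under matching conditions. That samples other faces of the helix as well as other depths. The spacing comes from limited work on DNA, and RNA geometry differs, so only the comparison can tell me which site works best.

Each substrate gets a protein-free and a bound baseline. I will go through hundreds of traces at 100 ms or faster, count the dynamic fraction, and take the site with the widest reproducible swings forward for kinetics, provided they survive protein washout. I won't write "stably extended" on the strength of one acceptor position.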